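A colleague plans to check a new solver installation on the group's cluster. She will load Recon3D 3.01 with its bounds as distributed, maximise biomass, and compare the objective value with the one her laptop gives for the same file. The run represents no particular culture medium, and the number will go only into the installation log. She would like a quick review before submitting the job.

The plan is sound. The defaults in Recon3D 3.01 cause trouble when a result is meant to describe growth in a lipid-free medium. The model cannot build its generic acyl groups, Rtotal, Rtotal2 and Rtotal3, from real acyl-CoAs, and a triglyceride sink covers the gap by running as a source. A prediction for lipid-free DMEM would therefore rest on lipid that is absent from the bottle. That kind of work calls for closing sinks and demands, pooling real acyl-CoAs into Rtotal-CoA and linking the three forms.

Her run, however, stands for no medium at all. It asks whether two machines reach the same optimum for the same linear program. The triglyceride source is present on both, and where the lipid comes from has no bearing on whether the solver works. Using the distributed file also makes the check easy for someone else to repeat.

She should submit the job with the defaults intact and sign off the installation if the objective values agree within solver tolerance.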